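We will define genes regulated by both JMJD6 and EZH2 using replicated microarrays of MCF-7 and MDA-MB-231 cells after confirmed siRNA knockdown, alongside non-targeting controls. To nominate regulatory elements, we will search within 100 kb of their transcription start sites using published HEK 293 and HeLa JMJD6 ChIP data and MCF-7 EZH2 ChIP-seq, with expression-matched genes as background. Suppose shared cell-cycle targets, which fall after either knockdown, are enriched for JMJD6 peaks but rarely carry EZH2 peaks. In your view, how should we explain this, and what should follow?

Knockdown arrays detect both direct and downstream effects, whereas ChIP shows where a protein sits in the cells assayed. JMJD6 can support transcription at enhancers and promoters by helping to release paused polymerase. EZH2, within PRC2, mainly represses genes through H3K27 methylation, so its conventional direct targets should rise after knockdown. Genes that fall and lack EZH2 peaks fit an indirect effect.

Could the JMJD6 peaks be peculiar to HEK 293 and HeLa? Some will be, especially at distant enhancers. However, the core cell-cycle program runs in all these proliferating lines, so its regulatory regions, particularly promoters, are among the likeliest to carry over. The peaks are also being used only to nominate elements for testing, and they are adequate for that purpose.

The best working explanation is that JMJD6 acts near these genes while EZH2 sustains them indirectly, for example by repressing CDK inhibitors and so keeping E2F active. Shared regulation does not require shared binding, and these results give no reason to propose a joint complex at those sites.

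Next, rank the candidates, favoring promoter-proximal peaks present in both JMJD6 datasets, and test them by ChIP-qPCR for both proteins in MCF-7 and MDA-MB-231, with knockdown controls and a known PRC2 target. Measure nascent transcripts early after depletion, before the cell-cycle profile shifts, to separate direct regulation from slowed proliferation. Then silence the best elements with CRISPR interference to see whether the genes depend on them.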